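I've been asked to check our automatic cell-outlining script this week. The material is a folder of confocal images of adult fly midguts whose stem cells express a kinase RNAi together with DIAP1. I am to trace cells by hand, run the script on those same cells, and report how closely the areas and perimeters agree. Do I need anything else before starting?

DIAP1 makes me pause, because at least one line enlarges these stem cells by itself, and bigger cells have more convoluted edges. If I were claiming that the kinase phenotype survives inhibition of apoptosis, I would need a DIAP1-only group.

But I am attributing nothing to a gene. Each automated outline is judged against my tracing of that very cell, so every cell is its own reference, whatever made it that size. The folder is enough. I'll trace the cells, run the script and report the paired differences.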